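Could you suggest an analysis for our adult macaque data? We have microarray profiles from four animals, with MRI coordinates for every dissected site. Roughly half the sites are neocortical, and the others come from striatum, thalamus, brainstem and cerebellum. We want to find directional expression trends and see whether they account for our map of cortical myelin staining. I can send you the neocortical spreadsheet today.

Please send the other half too. Those sites look as though they would overwhelm the subtle cortical differences, but in a fit guided by position they can help define axes that are faint within cortex.

Remove animal effects across all structures together, preserving the differences between structures. Fit partial least squares with expression as X and standardized (|x|, y, z) as Y. Choose the number of components by cross-validated coordinate prediction, and check it by leaving out each animal. Then refit on every site and multiply centered expression by the fitted rotation matrix to get scores.

That is the moment to take the neocortical subset. Interpolate its scores onto the surface, average scores and staining in matching parcels, and regress staining on the scores together. Judge the result against spin tests and a regression on coordinates alone.

The evidence for better cortical prediction is thin and comes from humans, and a third axis may not appear in every species. Run a neocortex-only version as well and bootstrap the difference in R².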